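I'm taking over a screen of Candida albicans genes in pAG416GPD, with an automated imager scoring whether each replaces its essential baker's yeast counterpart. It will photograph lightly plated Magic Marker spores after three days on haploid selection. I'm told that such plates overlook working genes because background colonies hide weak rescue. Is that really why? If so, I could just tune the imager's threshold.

That explanation is only possible, and it doesn't readily account for missed rescue by yeast's own genes, so I can't count on a threshold. Plating can miss about a third of rescues, though labs' results differ. I'll compare a few negatives with tetrads from ordinary heterozygotes, including empty-vector and native-gene controls. Even small or third survivors count if they resist G418 (deletion present) and fail on 5-FOA (plasmid needed). Unless the methods agree and the native controls pass, I'll dissect every negative.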